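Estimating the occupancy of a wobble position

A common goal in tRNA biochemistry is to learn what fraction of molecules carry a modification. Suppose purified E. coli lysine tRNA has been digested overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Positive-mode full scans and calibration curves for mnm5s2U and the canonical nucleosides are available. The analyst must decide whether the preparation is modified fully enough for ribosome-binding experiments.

Occupancy calculated from free mnm5s2U can be too low. Extensive digestion with these enzymes can release part of the modification as an unidentified product 154 Da heavier. This product apparently arises as a resistant dinucleotide is cleaved, so a vanishing dinucleotide does not establish recovery. Neither does a nucleoside spike, which never undergoes cleavage.

Search the entire chromatogram at m/z 458.1 ± 0.2, then narrow around the observed mass. Also extract the free nucleoside (304.096) and its dinucleotide with uridine (610.121). Verify candidates by isotope pattern, modified-base fragments and absence from an enzyme-only blank. For one site per molecule:

Occupancy = Σ(each form's area / its own response factor) / moles of tRNA.

The nucleoside standard calibrates only the free form, and assuming equal responses makes occupancy semiquantitative. Evidence for the heavier product is limited and qualitative, so no fixed correction applies. Check that the total holds steady across enzyme doses and digestion times.

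Ordinary calibration suffices when both extra forms are negligible. If they are substantial and uncalibrated, report minimum occupancy or validate another digestion before rejecting the preparation.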